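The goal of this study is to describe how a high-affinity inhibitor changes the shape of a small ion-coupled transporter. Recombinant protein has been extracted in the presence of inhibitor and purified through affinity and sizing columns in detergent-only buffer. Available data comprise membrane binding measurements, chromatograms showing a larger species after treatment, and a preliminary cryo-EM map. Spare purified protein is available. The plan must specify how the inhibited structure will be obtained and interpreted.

Maps of this kind arise from molecules that met the drug in crude extract and then spent hours without it. They record whatever remained at freezing, which can be nothing, even for a compound considered irreversible in energized membranes. The purified protein may nevertheless accept that compound without any gradient.

Primary comparison. We will divide the spare protein between vehicle and 100 µM inhibitor, maintaining molar excess for two hours on ice, and prepare grids from both. If cleanup is necessary, a tight, hydrophobic ligand may tolerate one drug-free sizing run and concentration. Any weak comparison ligand will instead go in last, at 1–10 mM for one hour on ice, with no removal.

Modeling. The preliminary and vehicle maps will first be fitted with an unliganded resting-state model. We will compare their pockets and gates with those of the freshly dosed sample, adding ligand only where density justifies it. Assuming occupancy could lead us to publish the resting state as the inhibited one.

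Particle identity. Parallel extractions with and without inhibitor will establish whether early exposure causes the larger species. That shift will count as proof of neither binding nor oligomerization, because recruitment of host proteins also increases size. We will record color, examine gels for additional bands, and include the expression host in the mass spectrometry search.

Use of a partner. A homogeneous host complex will be retained if it helps alignment. Where its formation requires early drug, future preparations will receive both doses. We will assess physiological association through colocalization and co-immunoprecipitation, and assess distortion against structures lacking the partner.

Limits. The supporting evidence concerns a single shortened transporter within a host complex, and results elsewhere are mixed. The analyst must therefore check the effect in our paired maps. An empty site will not distinguish failed binding from later loss, and the late dose will be dropped only if occupancy is confirmed without it.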